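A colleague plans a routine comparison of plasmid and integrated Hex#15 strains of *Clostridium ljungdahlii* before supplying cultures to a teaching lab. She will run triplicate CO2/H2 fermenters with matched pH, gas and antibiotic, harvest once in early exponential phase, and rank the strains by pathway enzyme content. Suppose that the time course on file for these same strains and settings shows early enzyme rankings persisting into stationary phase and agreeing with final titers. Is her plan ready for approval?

Keep the strains and operating settings the same as those in the filed time course, as she intends. That record is what allows an early enzyme ranking to stand for production.

A lone early harvest causes trouble when its relation to later performance is unknown. In pH-controlled gas fermenters, plasmid and integrated versions of this pathway can begin with similar enzyme totals and finish nearly threefold apart. A new comparison would therefore call for an additional harvest at the start of stationary phase and a choice based on final titer. Here the early order is already known to last and to agree with titer, which is the check needed before relying on one harvest.

She can follow her usual procedure.

1. Use the existing growth curves to schedule the early exponential sample for each strain. They make a fresh pilot unnecessary.
2. Start the triplicates side by side, with the recorded gas supply, pH regime and antibiotic exposure.
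3. Confirm the growth stage by optical density and remove 15–50 mL per vessel, using more where cells are sparse.
4. Cool the samples and spin them for 10 minutes at 4,000 × g and 4 °C. Put the pellets at −80 °C and set aside the supernatants for product analysis.
5. Determine each enzyme against peptide standards, in nanograms per microgram of soluble protein. Include a native enzyme for comparison without treating it as constant.
6. Add up the values for the whole pathway and for each operon, so that a strong operon cannot cover for a weak one.
7. Rank the strains and cite the filed time course as the basis for the sampling time.

A second harvest would repeat a question the lab can already answer for these cultures. The plan is approved with its one early harvest.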